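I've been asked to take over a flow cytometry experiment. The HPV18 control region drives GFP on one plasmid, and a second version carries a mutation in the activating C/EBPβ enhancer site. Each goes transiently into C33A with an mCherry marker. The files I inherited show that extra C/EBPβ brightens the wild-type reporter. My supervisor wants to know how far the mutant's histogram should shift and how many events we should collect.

Each cell's fluorescence reflects transcription driven by the factors and coactivators it contains, just as luciferase does. C33A has little BRM or BRG1, which may leave this site idle, so I expect nearly overlapping histograms however many events I collect. Brightening with extra C/EBPβ might bypass the site entirely.

Before promising a shift, I'll compare mCherry-normalized GFP from both constructs and a known activating-site mutant in C33A and HeLa, where roughly fourfold dimming is plausible. Reports from different groups are inconsistent, so that run will check whether our cells behave this way.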